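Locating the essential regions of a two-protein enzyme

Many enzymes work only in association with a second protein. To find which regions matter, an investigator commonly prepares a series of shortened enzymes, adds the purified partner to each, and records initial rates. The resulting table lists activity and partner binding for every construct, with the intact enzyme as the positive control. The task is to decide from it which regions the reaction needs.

A measured rate reflects how a protein was made as well as which residues it contains. Some partners appear to act as chaperones, covering a surface that otherwise causes aggregation. An intact enzyme may recover from being made alone, while a truncated one remains inactive despite binding the partner. Thus both customary controls can pass while a dispensable region appears essential.

Co-express each truncation, and the intact enzyme, with the partner. Purify through the enzyme's tag, remove aggregates by gel filtration, and measure both components. Assay these complexes beside the separately purified mixtures, using equal enzyme and saturating partner. Exclude contamination with partner alone and a co-expressed inactive mutant. Within each route, calculate relative activity as the truncation's rate divided by the intact enzyme's rate.

Activity by both routes makes the region dispensable in vitro, though not necessarily in cells. Activity only after co-expression points to a role in assembly or recovery. Failure by both suggests a requirement, provided an unaggregated complex formed. The chaperone explanation has slender support, but can be tested by asking whether the partner delays heat-induced light scattering when an unrelated protein does not.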